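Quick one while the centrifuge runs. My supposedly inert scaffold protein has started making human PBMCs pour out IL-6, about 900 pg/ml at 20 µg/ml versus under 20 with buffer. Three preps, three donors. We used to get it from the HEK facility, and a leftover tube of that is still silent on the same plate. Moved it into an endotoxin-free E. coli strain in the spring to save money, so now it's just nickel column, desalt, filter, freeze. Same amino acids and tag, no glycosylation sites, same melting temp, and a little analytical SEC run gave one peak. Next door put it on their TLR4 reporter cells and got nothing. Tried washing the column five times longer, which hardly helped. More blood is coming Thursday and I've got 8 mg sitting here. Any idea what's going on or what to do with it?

Most likely it's bacterial lipoprotein activating TLR2. Endotoxin-free strains have modified LPS but still make lipoproteins, which survive ordinary washes and won't show on TLR4 reporters or, at trace levels, SEC.

Polymyxin B resin can still strongly reduce the activity, perhaps because lipoproteins follow the modified LPS onto it. Before Thursday, mix 1 mg at 1 mg/ml with 200 µl of washed resin for eight hours at room temperature. Remove the beads, filter and check recovery.

Removal may be incomplete, so clean another 3 to 4 mg with Triton X-114. Add it to 1% with protein at about 1 mg/ml, mix for 30 minutes at 4°C, warm to 37°C for ten minutes, and spin warm at 16,000 g for ten minutes. Keep the upper aqueous layer and repeat twice. Remove residual detergent with Bio-Beads SM-2 or a detergent-removal spin column, then filter and measure by BCA, since Triton absorbs at 280 nm.

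On Thursday, compare untreated, cleaned and HEK protein at 2 and 20 µg/ml, plus identically processed buffer. Test untreated protein with anti-TLR2 or isotype at 10 µg/ml too. Check viability and compare Pam3CSK4 with and without cleaned protein, because leftover detergent can fake a cure. If next door has CD14-rich monocytic reporters, you could know sooner. Standard THP-1 reporters may barely respond despite detecting Pam3CSK4 well.

If activity survives, try fresh resin and suspect bacterial RNA, especially with A260/A280 above 0.7. Treat with Benzonase and magnesium, then rebind to nickel and wash with 1 M NaCl.

For future preps, keep the polymyxin step if it works, or add a cold 0.1% Triton X-114 wash of about 50 column volumes, followed by 20 without detergent. Use HEK material for anything crucial meanwhile.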